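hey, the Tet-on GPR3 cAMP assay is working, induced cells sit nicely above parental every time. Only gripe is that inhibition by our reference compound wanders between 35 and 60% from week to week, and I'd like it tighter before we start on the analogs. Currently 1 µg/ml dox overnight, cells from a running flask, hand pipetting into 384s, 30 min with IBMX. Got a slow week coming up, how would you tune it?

I'd start with a dox titration and a frozen cell bank. The likeliest cause is GPR3 expression varying with the state of the flask, and 1 µg/ml probably drives enough receptor to blunt inhibition.

- Try 0 and 1 to 1,000 ng/ml dox with a full reference curve at each level. Pick the lowest dose with a solid window over parental cells, then fix the induction time and use one lot of tetracycline-free serum.
- Freeze one large batch in single-use vials, ideally already induced, after checking that thawed cells perform like fresh ones.
- Test about 500 to 4,000 cells per well, and calculate inhibition from interpolated cAMP, since raw signal is nonlinear.
- Wash the cells and give the compound 15 to 30 minutes before IBMX, or cAMP made beforehand can mask inhibition.
- Use single-use compound aliquots, matched DMSO and a repeating dispenser, then spin the plate briefly.

Your old plates can tell you where to start. Inhibition that falls as basal cAMP rises points to expression, while scattered replicates point to pipetting. If only the IC50 moves, also suspect the compound stock.

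Finish with three runs on separate days, using parental and induced vehicle wells to set the window and aiming for Z' above 0.5. Use uninduced cells as the floor only if their cAMP matches parental, since even slight leak of a receptor this active may give substantial signal. Rank the analogs by full curves against the reference on each plate, which absorbs much of any remaining drift.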